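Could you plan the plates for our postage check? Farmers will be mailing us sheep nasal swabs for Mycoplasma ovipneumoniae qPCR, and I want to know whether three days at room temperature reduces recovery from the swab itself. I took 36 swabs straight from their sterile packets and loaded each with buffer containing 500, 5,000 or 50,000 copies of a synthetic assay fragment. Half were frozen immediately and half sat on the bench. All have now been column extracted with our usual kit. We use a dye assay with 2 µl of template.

Run these extracts neat and compare the two storage groups directly.

Swabs taken from a sheep's nose carry mucus, debris and host cells, and their extracts can inhibit qPCR so badly that a 1:10 dilution reveals positives missed by neat DNA. Yours went from the packet to a buffered solution and never touched an animal, so that source of inhibition is absent. Diluting would cost about 3.3 cycles and could push your lowest level below detection.

1. Prepare a standard curve from the same fragment, covering the amounts expected per well. Its slope should be close to −3.3.
2. Run 2 µl of each undiluted extract in triplicate. Put frozen and bench swabs of the same loading level on the same plate, so that plate differences cannot imitate a storage effect.
3. Include no-template wells and an extraction blank, and accept only products with the correct melt peak.
4. Convert Cq to copies per reaction. Multiply by the elution volume divided by 2 µl to obtain copies recovered per swab, then divide by the copies loaded to obtain recovery.
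5. Average the technical replicates and treat each swab as one observation. Compare storage groups within each level, reporting the ratio of recoveries with a confidence interval. At full efficiency, a one-cycle delay means that about half as much target was recovered.
6. Report detection rates alongside the quantities. The lowest level may put only a few copies in each well, so occasional blanks are expected from chance. Dropping them would overstate recovery.

Your conclusion will apply to synthetic DNA on clean swabs. Intact organisms in nasal secretions may keep differently, so check storage with field material before setting a mailing limit, and assess inhibition in those extracts when they arrive. The present plates need no additional dilution wells.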